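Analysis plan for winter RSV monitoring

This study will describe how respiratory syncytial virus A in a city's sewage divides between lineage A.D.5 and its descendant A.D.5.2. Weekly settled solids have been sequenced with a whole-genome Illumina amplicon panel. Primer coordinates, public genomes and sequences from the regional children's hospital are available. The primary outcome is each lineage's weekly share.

We will estimate individual haplotypes with WEPP before calculating lineage shares. A single barcode omits mutations acquired since a lineage's root, including any shared with its relative, and can therefore credit the wrong lineage. Additional reads cannot repair this, and bootstrap intervals do not show it.

We will assemble a lineage-labeled mutation-annotated tree from all available RSV-A genomes, including this winter's and inferred ancestors. Using the reference and primers, WEPP will place reads by parsimony, select candidates and minimize depth-weighted absolute differences between observed and predicted allele frequencies. Haplotypes under 0.5% will be merged into their nearest candidate, rarest first. Neighbors within two mutations will be added and the fit repeated until stable, for at most ten rounds.

We will then total A.D.5.2 with its descendants separately from other A.D.5, pooling them if indistinguishable haplotypes span both.

RSV is sampled less densely than SARS-CoV-2, so the benefit is uncertain. We will assess it using simulated mixtures of hospital genomes withheld from a test tree.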